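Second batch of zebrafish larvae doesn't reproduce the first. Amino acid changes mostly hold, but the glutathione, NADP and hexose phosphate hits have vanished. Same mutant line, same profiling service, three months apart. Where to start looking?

Start with how the larvae were harvested and extracted. Glutathione, NADP and hexose phosphates all turn over or degrade quickly, while most amino acids tolerate slow handling, so your pattern points to sample preparation. Either batch could be the misleading one.

These are the causes I'd consider, likeliest first:

- Quenching or storage differed. Time in tricaine or on ice, leftover water, a thaw or a longer wait before extraction can all shift these pools. If mutants and controls were collected in separate blocks, that alone could have created the first hits. Alternate genotypes, keep handling time fixed, remove the water and freeze in liquid nitrogen immediately.
- The assay performed worse. Phosphorylated metabolites are sensitive to column condition and metal surfaces, and may be measured by a different method from the amino acids. Ask the service about method changes, and request reinjection if the signals were poor, though that won't recover anything already degraded.
- The larvae differed. Stage, remaining yolk, feeding and time of day all affect sugar and redox metabolism. Match these and use sibling controls from several clutches, since pools from one clutch can make a clutch effect look like a genotype effect.

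The quickest way to separate these is to get the raw peak areas, pooled QC CVs and run order for both batches, before scaling or imputation. Weak or noisy signals in the service's own reference material implicate the assay. Good reference signals with more oxidized relative to reduced glutathione, or more AMP relative to ATP, implicate handling. If both look sound, suspect biology, although NADP needs its own check. Generic extraction may lose it unequally between genotypes, so even the direction of a change can be wrong. Compare fold changes and confidence intervals too, because a similar effect that just misses significance hasn't vanished.

If it remains unclear, or you want to report NADP, collect about six pools of 20 to 30 larvae per genotype across at least three clutches for a targeted assay with labeled standards. Extract in cold 40:40:20 acetonitrile, methanol and water, and take separate pools into N-ethylmaleimide to protect reduced glutathione. For NADP+ and NADPH, include 0.1 M formic acid, neutralize with ammonium bicarbonate after about three minutes and run the same day, checking spike recovery in both genotypes. Until then, build only on the amino acid results.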